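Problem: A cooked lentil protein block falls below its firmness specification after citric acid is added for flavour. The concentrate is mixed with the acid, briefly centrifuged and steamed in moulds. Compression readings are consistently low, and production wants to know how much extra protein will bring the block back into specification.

Such readings can arise when acid weakly gels the raw mix, trapping bubbles that steaming merges into cavities. Extra protein could make that air even harder to remove. Before reformulating, cut open blocks made with and without acid, and compare their small-strain storage moduli. If the modulus holds while cavities grow, try degassing before gently stirring in the acid. This fix is unproven, so check that the cavities recede and firmness recovers. Consider extra protein if the modulus also falls and the cut faces are solid.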